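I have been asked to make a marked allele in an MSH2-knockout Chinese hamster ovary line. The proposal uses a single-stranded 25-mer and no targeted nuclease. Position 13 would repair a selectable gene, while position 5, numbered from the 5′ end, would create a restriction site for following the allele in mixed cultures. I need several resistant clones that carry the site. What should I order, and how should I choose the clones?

I should order two oligos, both with a locked nucleic acid at position 13, and give one of them phosphorothioates at linkages 5–6, 6–7 and 7–8.

My concern is that resistance vouches only for the central edit. In mouse embryonic stem cells without mismatch repair, the oligo is cut internally and about nine selected colonies in ten lack a position 5 change. Those three linkages can roughly reverse the odds. I am working in hamster cells, so I can only hope for a similar benefit until I see sequences.

Capping the 5′ end is tempting, but in the mouse cells it leaves the share with both changes almost untouched, even when the plates look fuller. Nor should I let the block drift inward, as it works much less well between positions 8 and 11.

I will transfect side by side, count resistant colonies per cell plated and sequence about 20 per oligo. If the plain oligo keeps the site, I will stay with it. If protection clearly improves the share and provides enough marked clones, I will bank those.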